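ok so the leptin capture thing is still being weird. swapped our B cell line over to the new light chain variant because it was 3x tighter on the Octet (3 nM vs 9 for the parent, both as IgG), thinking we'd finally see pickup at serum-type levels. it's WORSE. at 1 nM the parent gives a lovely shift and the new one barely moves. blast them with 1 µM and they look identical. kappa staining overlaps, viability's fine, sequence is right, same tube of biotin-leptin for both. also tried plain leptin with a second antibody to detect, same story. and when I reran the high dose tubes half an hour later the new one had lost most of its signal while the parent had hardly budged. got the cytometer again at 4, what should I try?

Try a no-wash titration and a timed dissociation. Most likely the variant is the worse binder as a B cell receptor, since a threefold advantage as soluble IgG can reverse on the membrane, even with monomeric antigen and matched receptor levels. Your controls argue against expression or labeling problems, 1 µM hides the difference by saturating both, and that half hour says the variant almost certainly lets go faster.

It could still be truly tighter on cells, with a faster on-rate outweighing the faster off-rate, and just be losing signal during your washes. These runs will separate the two. Gate both lines on the same narrow kappa range, ideally stained with a Fab.

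- For the titration, give both lines 0.1 to 100 nM leptin in threefold steps. Use directly labeled leptin, since premixing into streptavidin tetramers would hide the difference. Incubate 45 to 60 minutes and read unwashed, with receptor-negative cells for background. Use about 50,000 cells in 500 µL to limit depletion.
- If you only have biotin-leptin today, spin once cold, resuspend straight into 2% paraformaldehyde for 10 to 15 minutes, then wash and add streptavidin. Run your usual protocol alongside at 1 nM. Some leptin may still escape, so a rescue is more informative than a failure.
- For dissociation, load at 1 µM, wash quickly and add 1 µM unlabeled leptin to block rebinding. Fix aliquots at 0, 2, 5, 10, 20 and 30 minutes, then stain together. Keep the chase on ice to exclude internalization.

If the variant matches or beats the parent at 1 nM with washing minimized, it captures well but doesn't hold on. If it's still worse with no wash at all, it's the weaker binder on cells, and I'd trust that over the Octet.

Before 4, pull up the Octet traces and compare the on-rates, off-rates and which partner was immobilized. If it was leptin, the 3 nM could be flattered by avidity, so repeat later with captured IgG and leptin in solution. Even a clean run may disagree with the cells, for reasons that aren't well understood.

For actual pickup at serum levels, I'd stay with the parent unless the variant wins an uptake test at 37°C, since leptin has to stay bound long enough to be internalized. Use the Octet for coarse sorting, then rank future variants on B cells by occupancy around 1 nM (background-subtracted signal divided by its value at saturation), supported by off-rate.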